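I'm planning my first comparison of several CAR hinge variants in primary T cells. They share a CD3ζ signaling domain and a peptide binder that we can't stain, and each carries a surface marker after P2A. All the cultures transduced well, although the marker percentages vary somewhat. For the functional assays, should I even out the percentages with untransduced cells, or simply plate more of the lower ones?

Use untransduced cells, but only after confirming that every variant makes CAR protein. A construct can express its marker well and have hardly any receptor, even when its close relatives are fine. Matching percentages would make that look like a bad hinge.

Run a reducing western with an antibody to the CD3ζ tail. The CAR is the band above native 16 kDa CD3ζ that untransduced cells lack. Divide its intensity by the loading control and the marker-positive fraction. Proceed if those rough values are similar, and fix any poorly expressed construct before ranking it.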